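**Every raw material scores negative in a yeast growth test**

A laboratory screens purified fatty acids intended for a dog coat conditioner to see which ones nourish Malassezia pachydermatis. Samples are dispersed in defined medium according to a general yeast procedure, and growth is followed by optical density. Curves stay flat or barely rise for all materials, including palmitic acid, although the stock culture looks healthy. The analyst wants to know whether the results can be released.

Check the dispersing agent, and if it is Brij-58, hold the results and repeat with 1% Tergitol NP-40. Although Brij-58 works for Saccharomyces synthase mutants, lipid-starved M. pachydermatis does not grow in it even with 1 mM palmitic or oleic acid. Reducing the dose will not rescue the test, and a slight rise may come from carried-over lipid. Tergitol permits efficient growth on both acids and gives none unaided. Do not substitute Nonidet P-40, which is another product, or Tween, which contributes its own fatty acids.

The evidence is limited to one strain of this species and is less complete than for M. furfur. Run these steps first with each carrier, with and without palmitate, and then screen the materials.

1. Transfer colonies from modified Dixon agar into water containing no Tween.
2. Adjust to about 5 million cells per ml in minimal medium lacking lipid and detergent. Shake for three days at 33°C. Expect roughly three quarters to survive. Never starve a Saccharomyces synthase mutant control this way, as nearly all its cells can die within hours.
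3. Make 5–10 mM stocks of each acid in 10% Tergitol. Warm until dissolved and filter. Rewarm saturated stocks before use.
4. Combine 120 µl minimal medium with 15 µl each of stock and starved culture per well. Include palmitate, oleate and carrier-only controls, and return some cells to Dixon medium.
5. Measure OD600 every hour for 72 hours while shaking at 33°C.
6. Subtract each supplement's cell-free blank. Examine wells under a microscope, since saturated chains of 16 or more carbons can form aggregates.

Accept the run when palmitate and oleate give similar growth and the carrier-only wells stay clear. If the Dixon culture revives in about a day but palmitate fails, investigate the carrier first. Report negatives as applying to the free acid only, because the same chain might be usable in another form.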